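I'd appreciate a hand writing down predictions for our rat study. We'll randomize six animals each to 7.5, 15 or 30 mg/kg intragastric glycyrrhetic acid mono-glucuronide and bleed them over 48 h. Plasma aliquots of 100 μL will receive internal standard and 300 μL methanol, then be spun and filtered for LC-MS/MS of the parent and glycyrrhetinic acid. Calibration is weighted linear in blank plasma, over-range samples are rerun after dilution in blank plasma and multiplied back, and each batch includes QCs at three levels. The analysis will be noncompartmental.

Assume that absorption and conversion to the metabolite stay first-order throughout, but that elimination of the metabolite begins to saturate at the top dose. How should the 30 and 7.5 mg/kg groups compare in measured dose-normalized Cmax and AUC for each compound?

The instrument measures each analyte's ion signal relative to the internal standard, so the measured comparison will follow the true kinetics unless a bias changes with dose.

One candidate is dilution, since top-dose samples are the most likely to need it. To erase a true 30% excess in dose-normalized exposure, results would have to read about 23% low across most of the AUC. However, dilution in blank plasma preserves the calibrators' matrix and returns the analyte to the linear range before extraction. Methanol releases protein-bound compound, and proportional filter losses are shared with the calibrators. A bias of that size is therefore unlikely, and an over-range QC diluted alongside the samples would document this.

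Another candidate is loss of glucuronic acid from the parent in the ion source, which produces signal in the metabolite channel. The two compounds normally separate readily by reversed-phase chromatography. Even with overlap, the contribution would scale with the dose-proportional parent, slightly muting a disproportionate rise without creating one. If saturation were absent, both compounds should thus give overlapping dose-normalized curves.

For the parent, assuming its other clearance routes remain linear, the prediction is equal dose-normalized Cmax and AUC at 30 and 7.5 mg/kg, with raw values about fourfold apart. For glycyrrhetinic acid, dose-normalized AUC should be higher at 30 mg/kg, meaning a more than fourfold raw increase, because the same fraction of the dose is converted but is cleared less efficiently. Its dose-normalized Cmax should also be higher, usually by less than AUC, because the peak depends partly on the unchanged rate constants for absorption and formation. The peak may come later and initially decline more slowly. The size of these increases depends on how closely concentrations approach Km, and both should be modest if saturation is only beginning.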